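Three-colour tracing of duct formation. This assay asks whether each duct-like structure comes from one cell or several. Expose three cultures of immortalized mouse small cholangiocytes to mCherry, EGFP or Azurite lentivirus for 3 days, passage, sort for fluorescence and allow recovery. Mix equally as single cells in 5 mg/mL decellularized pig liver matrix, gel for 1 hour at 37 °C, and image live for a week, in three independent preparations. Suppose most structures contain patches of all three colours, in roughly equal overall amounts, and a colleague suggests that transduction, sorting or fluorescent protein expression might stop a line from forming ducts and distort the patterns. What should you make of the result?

Most of the duct-like structures arise from several cells coming together. Each label is integrated and inherited, and the lines were transduced separately, so the descendants of one cell carry one colour. A structure with red, green and blue patches must have had at least three founders.

Could labelling have disabled a line and produced this pattern? If transduction, sorting or a fluorescent protein had stopped one line from forming ducts, that colour would be scarce or absent in the structures, with its cells dying or remaining scattered in the gel. Here each line went in as a third of the mixture and makes up about a third of the structures. All three are evidently taking part, and any handicap is too small to shift their shares noticeably.

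The effect would also push in the opposite direction from the result. Losing a line would leave fewer colours available, making structures with several founders more likely to be one colour by chance. That would lead you to underestimate assembly. It could not put three colours into a clone.

The colleague's suggestion therefore does not alter the reading. Report the proportions of one-, two- and three-colour structures for each of the three preparations, and conclude that in this matrix the structures form mainly by assembly of multiple cells, which may also divide to produce the individual patches.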